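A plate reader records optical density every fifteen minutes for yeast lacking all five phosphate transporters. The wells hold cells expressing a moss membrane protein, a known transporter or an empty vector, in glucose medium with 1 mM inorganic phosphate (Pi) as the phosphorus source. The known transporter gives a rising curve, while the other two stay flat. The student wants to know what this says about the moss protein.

Pi is the only phosphorus in these wells, so the candidate must cover the whole demand. In a simple model, phosphorus-limited growth has rate μ = (b + u)/Q, where b is background uptake, u is uptake through the candidate, and Q is phosphorus per unit biomass. A curve rises detectably only above some minimum μ. Both zero and small u therefore give flat lines.

Now supply an independent flux g from glycerol-3-phosphate (G3P), which this mutant can use. The control grows at (b + g)/Q and the candidate at (b + g + u)/Q. Both can clear the detection limit, exposing the difference u/Q while phosphorus remains limiting.

Accordingly, preculture with 1 mM G3P, wash, and withhold phosphorus for four hours. Follow at least three biological replicates for about 28 hours in 0 and 1 mM Pi, each with and without 1 mM G3P. A Pi-dependent lead over the empty vector suggests transport, which radiolabeled uptake can establish. The G3P dose has not been optimized, so check that your controls still separate.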